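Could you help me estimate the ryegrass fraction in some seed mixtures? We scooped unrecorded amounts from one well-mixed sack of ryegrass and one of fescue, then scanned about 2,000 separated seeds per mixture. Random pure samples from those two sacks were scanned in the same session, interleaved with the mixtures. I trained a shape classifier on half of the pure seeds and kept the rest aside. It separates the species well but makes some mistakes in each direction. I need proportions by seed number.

Correct each mixture's classified fraction for the error rates in your reserved pure seeds. This is standard confusion-matrix inversion. Let s be the fraction of true ryegrass called ryegrass, f the fraction of fescue called ryegrass, and r the fraction called ryegrass in a mixture. Your estimate is (r − f)/(s − f).

This calculation becomes unreliable when the classes themselves look different in the reference and target samples, as can happen with another harvest or scanner. It then mistakes changed error rates for changed proportions, and you need confirmed identities from the target sample. Your references and mixtures came from the same sacks and were scanned together, so the error rates should carry over. You can go ahead without identifying mixture seeds by hand.

For a 95% interval, resample the reserved ryegrass, the reserved fescue and the mixture separately, recalculate the estimate a few thousand times, and take the 2.5th and 97.5th percentiles. Sampling noise may put a nearly pure mixture just outside 0–1, in which case report the boundary value with its interval.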